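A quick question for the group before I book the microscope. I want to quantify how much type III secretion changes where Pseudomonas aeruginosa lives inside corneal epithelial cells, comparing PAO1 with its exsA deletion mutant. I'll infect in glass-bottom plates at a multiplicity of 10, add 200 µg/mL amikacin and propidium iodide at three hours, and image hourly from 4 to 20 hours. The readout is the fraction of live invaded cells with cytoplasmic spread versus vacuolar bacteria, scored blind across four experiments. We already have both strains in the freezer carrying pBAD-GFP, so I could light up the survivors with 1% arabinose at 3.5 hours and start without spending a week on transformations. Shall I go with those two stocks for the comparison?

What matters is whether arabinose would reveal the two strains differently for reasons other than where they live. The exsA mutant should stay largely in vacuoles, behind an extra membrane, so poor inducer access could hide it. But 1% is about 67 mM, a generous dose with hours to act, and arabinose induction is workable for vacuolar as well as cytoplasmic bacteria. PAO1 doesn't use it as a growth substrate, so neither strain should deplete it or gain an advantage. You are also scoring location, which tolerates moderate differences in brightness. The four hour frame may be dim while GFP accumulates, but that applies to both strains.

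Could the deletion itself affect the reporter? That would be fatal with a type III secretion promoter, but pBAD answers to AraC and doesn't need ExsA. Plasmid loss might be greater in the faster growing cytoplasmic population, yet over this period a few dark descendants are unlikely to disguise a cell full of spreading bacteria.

Could the influence run the other way, with the reporter affecting secretion? The bacteria would be making induced GFP for over sixteen hours, covering the whole period in which you score their spread. Knowing that pBAD works without ExsA doesn't show that secretion works normally with pBAD switched on. Still, I see no regulatory link that would predict trouble.

The answer rests on a small amount of experimental evidence, and it can't be reasoned out. In PAO1 carrying pBAD-GFP, arabinose can lower effector secretion and leave fewer bacteria spreading through the cytoplasm. Your wild type would look more like the mutant, and you would understate the effect by an unknown amount. You can check your stock by triggering secretion with 2 mM EGTA, with and without 1% arabinose, and comparing supernatant proteins on a gel normalized to culture density.

So use only the mutant's freezer stock, induced as planned, and transform the parental PAO1 with a type III secretion promoter GFP reporter, imaged without arabinose. That reporter leaves bacteria with secretion switched off dark, so add inside/outside antibody staining of parallel fixed wells to recover the vacuolar population it misses. Book the microscope for when the new strain is ready.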